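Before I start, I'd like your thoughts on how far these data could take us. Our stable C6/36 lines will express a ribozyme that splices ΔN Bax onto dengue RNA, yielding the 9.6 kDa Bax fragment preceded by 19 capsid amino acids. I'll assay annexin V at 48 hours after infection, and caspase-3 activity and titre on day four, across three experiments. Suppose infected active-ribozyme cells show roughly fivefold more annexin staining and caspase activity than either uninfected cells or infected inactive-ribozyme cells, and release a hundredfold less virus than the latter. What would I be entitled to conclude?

Let's follow one cell. Dengue enters, its RNA accumulates, and splicing attaches the Bax fragment to a viral start codon. Could the 19 capsid residues cripple that protein? They sit at the opposite end from its C-terminal membrane anchor, and a serious loss of function would suppress the death signal. With fivefold increases in both markers, we have little reason to worry.

Next, our cell exposes phosphatidylserine and is harvested. Scraping or waiting in buffer can make it annexin-positive, but the controls experience the same handling, and caspase activity provides separate support. By day four that cell may have disintegrated, so we are probably measuring cells infected later. Losing the earliest casualties would tend to understate death, and we should collect floating cells too.

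Meanwhile, the same splicing event has cut a viral genome, so our cell has two reasons to release less virus.

We can conclude that the active ribozyme triggers infection-dependent apoptosis and reduces infectious yield about a hundredfold, consistent with a functional Bax fusion. The caspase signal represents insect caspase-3-like activity. To say how much suppression comes from apoptosis itself, we would need an active ribozyme carrying a harmless exon.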